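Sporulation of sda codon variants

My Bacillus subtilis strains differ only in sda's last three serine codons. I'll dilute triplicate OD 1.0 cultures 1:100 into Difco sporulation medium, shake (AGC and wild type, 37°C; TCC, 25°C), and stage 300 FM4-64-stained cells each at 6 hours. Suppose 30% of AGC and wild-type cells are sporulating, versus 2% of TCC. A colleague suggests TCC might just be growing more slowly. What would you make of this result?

The result wouldn't show a codon effect. Your colleague is probably right, because TCC alone was grown at 25°C.

B. subtilis grows roughly two to three times more slowly there than at 37°C, and sporulation in this medium begins when nutrients run out. From OD 0.01, that takes about seven or eight doublings. By six hours, the warm cultures can have entered sporulation while TCC is probably still growing, so even wild type could give 2% at 25°C.

Grow all three strains at 37°C, follow their OD, and stage cells at matched times after each leaves exponential growth. A deficit that persists then would point to the codons.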